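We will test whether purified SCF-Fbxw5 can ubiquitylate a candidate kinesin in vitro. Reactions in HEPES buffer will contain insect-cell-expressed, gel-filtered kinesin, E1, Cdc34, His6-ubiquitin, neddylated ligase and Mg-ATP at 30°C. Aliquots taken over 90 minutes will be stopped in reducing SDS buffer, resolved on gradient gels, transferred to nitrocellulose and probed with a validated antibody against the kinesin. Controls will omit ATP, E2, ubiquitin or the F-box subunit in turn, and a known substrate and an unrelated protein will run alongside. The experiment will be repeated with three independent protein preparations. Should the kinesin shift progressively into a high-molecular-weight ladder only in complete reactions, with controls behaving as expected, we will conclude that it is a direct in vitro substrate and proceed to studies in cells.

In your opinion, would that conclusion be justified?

Your conclusion depends on the slower bands being kinesin that carries ubiquitin because of Fbxw5, so I would start with what arrives in the kinesin preparation. Insect-cell protein can bring along ligases or kinases, even after gel filtration. However, a contaminating ligase should still work without the F-box subunit, and phosphorylation should persist without ubiquitin or E2. Omitting Fbxw5 also exposes any background transfer by Cdc34 and the neddylated cullin core. A co-purifying adaptor is harder to exclude absolutely, but nothing here suggests one, and reconstitution from purified components is the normal basis for calling a substrate direct.

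During incubation, the kinesin could aggregate or form disulfide-linked species. Reducing SDS buffer should disperse most of these, and any survivors would have no reason to require every reaction component. The same buffer cleaves ubiquitin thioesters on E1 and Cdc34 while preserving isopeptide bonds on the substrate. Much of the ubiquitin may end up in free chains or attached to Cdc34 and the ligase, but a validated kinesin antibody should not detect those products. The unrelated protein addresses indiscriminate modification, while the known substrate confirms that the enzymes work.

At the blotting stage, the largest conjugates may remain in the gel, and heavy modification could mask the epitope. Both effects would understate the product, which matters for measuring rates or percentage conversion, but neither would create a progressive ladder confined to complete reactions. Proteolysis could deplete the starting band, but you are scoring the appearance of larger species. Chain linkage, degradation and physiological relevance remain open, and your conclusion claims none of them.

Yes, I think the conclusion would be justified, and I am quite confident because the plausible alternatives would either appear in your controls or weaken the signal. If the results come out as described, the risk of wrongly calling this kinesin a direct in vitro substrate is low. I would go ahead as planned and then move to the studies in cells.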